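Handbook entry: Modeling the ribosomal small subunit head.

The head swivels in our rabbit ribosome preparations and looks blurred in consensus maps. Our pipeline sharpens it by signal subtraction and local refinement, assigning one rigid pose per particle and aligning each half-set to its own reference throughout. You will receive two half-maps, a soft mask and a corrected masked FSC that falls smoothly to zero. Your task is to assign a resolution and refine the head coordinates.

1. Confirm how the map was made. A deformation model shared between halves, as in 3D Flex, can introduce correlated noise that a tight mask hides. Our halves are refined rigidly and independently, so that cause is absent.
2. Report the corrected masked FSC at 0.143, because the correction accounts for correlation from masking.
3. Refine directly against this map, letting local resolution limit the detail you interpret, because the periphery is usually weaker.
4. Check geometry and the model-map FSC, since good maps can still be modeled badly.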